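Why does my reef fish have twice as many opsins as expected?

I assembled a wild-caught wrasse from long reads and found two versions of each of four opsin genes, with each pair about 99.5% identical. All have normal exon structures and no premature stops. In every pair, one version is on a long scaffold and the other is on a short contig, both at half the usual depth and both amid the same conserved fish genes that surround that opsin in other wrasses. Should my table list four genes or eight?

Most people would first purge redundant haplotypes and recount, and that is the right move here.

It would be the wrong move if the shared neighborhood were a repeated element in its own right. Large endogenous DNA viruses can occur many times in a genome and carry host-like genes, introns included, so matching flanks alone do not prove allelism. In that case the copies really exist, can show full depth, and lie in a recurring block that is foreign to the gene's usual position. You would need to identify that block and compare its copy number with the gene count.

Your pairs sit at the established opsin loci among ordinary fish genes, with the reads split evenly between two versions. That is what two alleles assembled separately look like, and it gives no reason to hunt for a virus.

Align each short contig to its scaffold, run a tool such as purge_dups, and remap the reads. Check that depth at the retained loci returns to the genome average and that no unique opsin was removed. Then list four genes.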